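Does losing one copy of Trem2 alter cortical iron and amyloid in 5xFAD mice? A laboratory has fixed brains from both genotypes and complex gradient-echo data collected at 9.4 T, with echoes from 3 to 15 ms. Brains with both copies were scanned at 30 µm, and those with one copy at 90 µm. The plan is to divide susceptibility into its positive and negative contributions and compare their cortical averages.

The 90 µm voxels are wider than most plaques, which measure under 70 µm. A plaque contained in a voxel of width d occupies the fraction V/d³, where V is its volume. Tripling d thus dilutes a small, mainly diamagnetic source 27-fold and samples its field poorly.

Linear averaging would preserve regional means, and cancellation would reduce both components. DECOMPOSE-QSM, however, fits a nonlinear signal model, so neither rule must hold. In such cortex, diamagnetic magnitude (|DCS|) falls while paramagnetic susceptibility (PCS) rises, resembling added iron. Unresolved fields may become decay assigned to PCS, although that explanation is untested.

For either component, call the two-copy mean A and the one-copy mean B, with resolution in parentheses. Then:

B(90) − A(30) = [B(90) − A(90)] + [A(90) − A(30)].

The first bracket is the genotype comparison, and the second is resolution bias. To obtain A(90), keep the central third of each k-space axis at fixed field of view. Repeat unwrapping, background removal, per-echo inversion and decomposition with unchanged physical kernel sizes. Report both brackets, and check any chemical interpretation by staining.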